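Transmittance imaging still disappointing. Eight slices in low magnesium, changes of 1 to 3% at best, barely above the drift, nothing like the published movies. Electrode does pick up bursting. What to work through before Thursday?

My best bet is that you're imaging seizure-like activity without spreading depolarization (SD). A change of 1 to 3% is reasonable for bursting, while the dramatic movies usually show SD.

The quickest test is to puff 1 M KCl onto one slice, about 500 µm from the electrode, while imaging and recording in DC. SD should give a negative shift of several millivolts or more, with a front moving at a few mm/min.

- If you get both, the imaging works. To get SD in low magnesium, omit magnesium entirely, warm to 34°C and raise potassium to about 5 mM. For submerged hippocampal slices, use mice if you can, with fast flow above and below the slice. Submerged rat slices seldom seem to give spontaneous SD, so with rats, use KCl or an interface chamber.
- If you get the shift without a clear wave, turn off automatic exposure and gain, set the tissue to about 70% of saturation and try near-infrared light.
- If you get neither, check that the pipette ejects, then try a fresh slice.

Whatever happens, you need less drift. Warm the lamp for 30 minutes, block room light, steady the bath level and anchor the slice. Then divide each frame by a pre-event average and correct against an unsaturated region outside the tissue.

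For Thursday, KCl-evoked SD is your fallback movie. If the bursts are what matter, you can average your existing movies aligned to burst onset.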